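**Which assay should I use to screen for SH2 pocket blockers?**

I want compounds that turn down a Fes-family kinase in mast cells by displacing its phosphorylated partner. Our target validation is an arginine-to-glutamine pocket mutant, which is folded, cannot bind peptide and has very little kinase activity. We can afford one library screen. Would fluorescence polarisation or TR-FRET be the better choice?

**Best answer:** Either can find blockers, but first check that an empty pocket would inhibit your kinase. Your substitution might also upset the SH2 domain's kinase-activating face without unfolding it, an effect that a competitor need not reproduce.

Take matched, peptide-free ¹H-¹⁵N HSQC spectra of the normal and glutamine domains, and plot the residues whose peaks shift or vanish on an active-state model. Pocket-only changes support screening. If that face is affected, your validation is ambiguous, so see whether phosphopeptide stimulates purified wild-type kinase before buying the library.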